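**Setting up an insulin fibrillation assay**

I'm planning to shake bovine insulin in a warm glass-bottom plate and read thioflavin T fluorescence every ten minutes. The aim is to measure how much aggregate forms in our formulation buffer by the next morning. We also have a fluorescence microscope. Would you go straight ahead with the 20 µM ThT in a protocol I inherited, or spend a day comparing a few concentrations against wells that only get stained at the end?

**Best answer**

Spend the day. Your dye is present throughout assembly, and a smooth curve cannot tell you whether it changed the result. For dilute full-length p53 from insect cells, 10 or 20 µM lowers the aggregation detected, while 1 µM leaves formation essentially unchanged. Insulin in a plate reader is a different system, so 20 µM could be fine and 1 µM could be too faint.

Run solvent-matched wells with 0, 1 and 20 µM, adding 5 µM if you want a middle option. Next morning, read and image the dyed wells. Then bring all wells to 1 µM, for instance by washing the glass-bound aggregates identically and restaining, and image straight away. You need clearly visible aggregates in the wells grown without dye, since those are your reference.

Less aggregate than the reference suggests real inhibition. If a high-dose well looked weaker than the 1 µM well beforehand but now matches the reference, that suggests the dye was obscuring it. Run your assay at the lowest dose that reads clearly and matches the reference.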